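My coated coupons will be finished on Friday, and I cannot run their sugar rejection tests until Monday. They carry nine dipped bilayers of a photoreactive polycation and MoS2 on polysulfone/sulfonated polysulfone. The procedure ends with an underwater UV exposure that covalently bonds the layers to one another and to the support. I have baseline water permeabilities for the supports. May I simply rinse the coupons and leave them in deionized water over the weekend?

Your UV step anchors the whole coating covalently, and that settles the matter. Dipped MoS2 films can peel in water when electrostatic attraction is all that holds them to the support, which is why such films get about 10 minutes at 60 °C before immersion. Yours are already bonded in place, so heating would sacrifice permeability to solve a problem you do not have. Rinse them and store them submerged as planned. On Monday, mount them wet, let the water flow stabilize, and measure sugar rejection at steady state.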